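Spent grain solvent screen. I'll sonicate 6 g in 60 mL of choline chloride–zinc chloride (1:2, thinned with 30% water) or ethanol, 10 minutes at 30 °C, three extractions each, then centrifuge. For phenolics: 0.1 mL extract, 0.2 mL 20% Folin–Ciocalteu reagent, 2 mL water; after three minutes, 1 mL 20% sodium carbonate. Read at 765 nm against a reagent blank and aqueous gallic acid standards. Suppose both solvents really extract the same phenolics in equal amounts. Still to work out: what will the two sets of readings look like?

The readings won't match. The ethanol extracts should give ordinary blue solutions, while the eutectic samples will turn milky and give erratic readings, probably too high while solids remain suspended.

The carryover is large. At roughly 1.5 g/mL, 0.1 mL of this solvent holds about 0.5 mmol zinc, and the carbonate addition supplies about 1.9 mmol. That is enough to precipitate essentially all the zinc as basic carbonate, roughly 50 mg in 3.3 mL, which will scatter strongly at 765 nm. Choline can also precipitate the reagent's phosphotungstate and phosphomolybdate. The reagent blank and aqueous standards contain neither zinc nor choline, so they correct for none of this.

Spinning the finished reactions would remove the haze, but the solids may take phenolics and blue product with them, so cleared samples could read low.

I'll put both sets of extracts through reversed-phase solid-phase extraction to wash out the salts, then assay them in the same solvent. Solvent-only blanks and phenolic spikes carried through the cleanup will check recovery before I rank the solvents.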